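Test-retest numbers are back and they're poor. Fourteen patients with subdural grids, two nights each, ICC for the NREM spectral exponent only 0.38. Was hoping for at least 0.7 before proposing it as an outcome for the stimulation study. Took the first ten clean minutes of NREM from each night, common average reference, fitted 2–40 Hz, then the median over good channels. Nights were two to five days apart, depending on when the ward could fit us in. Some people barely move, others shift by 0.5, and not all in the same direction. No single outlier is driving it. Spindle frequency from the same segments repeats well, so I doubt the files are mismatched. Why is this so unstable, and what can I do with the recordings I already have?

I suspect the segments capture different brain states. Early NREM deepens quickly, shifting a straight-line exponent much more than spindle frequency. In order of priority:

1. Match sleep depth. Exponent shifts that track slow-wave power differences would support this. Refit N2 and N3 separately, sampling 30 minutes or more across each night.
2. Inspect the fits. Intracranial spectra tend to bend at a lower frequency in N3 than N2, steepening a line while the knee-model exponent barely changes. Add a knee for bends, fitting from 1 Hz, and check whether that exponent or knee frequency repeats better. Lower the upper limit if noise flattens the tail.
3. Check the charts. Compare shifts with medication tapering, seizures and days since implantation, and exclude postictal hours and spikes.
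4. Use identical channels on both nights, preferably bipolar, since different exclusions change the common average.

Then compare separate blocks within nights. Poor agreement calls for more data, while good agreement suggests day-to-day change and several baseline nights. Report the ICC's confidence interval, which will be wide with fourteen patients.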